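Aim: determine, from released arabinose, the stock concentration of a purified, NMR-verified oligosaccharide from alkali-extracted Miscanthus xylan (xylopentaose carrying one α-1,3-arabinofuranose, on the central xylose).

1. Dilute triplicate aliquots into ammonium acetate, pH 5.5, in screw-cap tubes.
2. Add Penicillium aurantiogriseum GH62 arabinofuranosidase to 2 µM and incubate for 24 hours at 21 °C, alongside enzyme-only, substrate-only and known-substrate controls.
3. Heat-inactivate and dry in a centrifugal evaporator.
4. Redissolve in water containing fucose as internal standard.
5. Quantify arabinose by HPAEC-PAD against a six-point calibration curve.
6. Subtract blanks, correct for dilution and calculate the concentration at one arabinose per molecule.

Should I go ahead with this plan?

The calculation depends on releasing essentially all the arabinose, so enzyme capacity is the first thing to compare with the load. Even at a pessimistic turnover of one molecule every ten seconds at 21 °C, 2 µM enzyme could process roughly 17 mM substrate in 24 hours. An aliquot diluted for HPAEC-PAD will probably contain tens to hundreds of micromolar. That leaves ample room for slowing as substrate runs down, and so little arabinose is unlikely to inhibit the enzyme appreciably.

Specificity could defeat that margin if the arabinose sat on a doubly substituted xylose or carried a ferulate ester. However, GH62 enzymes remove single α-1,3-arabinofuranose substituents, alkali extraction strips esters, and your NMR establishes the structure. One arabinose per molecule is therefore the right conversion, and the known-substrate control should expose an inactive enzyme batch.

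Losses during workup also look small. Fucose goes in after drying and cannot correct for earlier losses, but arabinose is not volatile and there is no cleanup step to retain it. Ammonia can react with reducing sugars, yet at pH 5.5 only about one part in five thousand is unprotonated, so brief heating and evaporation should consume little sugar. Most of the buffer leaves under vacuum, limiting acetate interference on the column.

Finally, fucose and arabinose are readily resolved, while the xylopentaose product is retained much longer. The calibration curve will show whether samples fall within the detector's linear range, and your two blanks account for sugar in the enzyme preparation and free arabinose in the stock.

I would go ahead as planned. I am fairly confident that the risk of underestimating the stock through incomplete release or sugar loss is small.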